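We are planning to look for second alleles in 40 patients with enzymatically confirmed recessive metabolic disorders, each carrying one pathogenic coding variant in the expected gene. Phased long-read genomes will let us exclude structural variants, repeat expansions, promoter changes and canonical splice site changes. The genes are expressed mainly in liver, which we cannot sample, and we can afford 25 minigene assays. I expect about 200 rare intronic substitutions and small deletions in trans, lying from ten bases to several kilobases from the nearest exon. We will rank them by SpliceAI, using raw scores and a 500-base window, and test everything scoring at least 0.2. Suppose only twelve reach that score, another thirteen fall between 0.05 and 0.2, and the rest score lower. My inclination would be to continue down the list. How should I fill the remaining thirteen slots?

A score below 0.2 does not make a variant harmless, so continuing down the list could find something. But your twelve leading candidates can explain at most twelve patients, leaving at least 28 unsolved. Misdiagnosis is unlikely with enzymatic confirmation, and the long reads will have dealt with phase and the other obvious classes of mutation. Many real second alleles may therefore lie among the low scores.

Would they be concentrated just below your cutoff? That depends on how they act. SpliceAI is good at recognizing the creation or loss of donor and acceptor sites. It is less dependable for branchpoints, whose motifs are degenerate, and for enhancers that activate pseudoexons, particularly since it has no information about liver splicing factors. Raw scores and a wide window help you see the changes it predicts, but cannot recover a mechanism it models poorly.

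Your candidates span the positions where this matters. A substitution roughly 18 to 40 bases before an exon can destroy a branchpoint. A small deletion can remove one, weaken the polypyrimidine tract, or leave a short intron with too little room between donor and branchpoint. Such a variant could score 0.02 and still be a better bet than one scoring 0.12 several kilobases away. Following the ranking, you would never assay it, and your results would overstate how often second alleles are the kind SpliceAI recognizes. Enhancer changes are hard to prioritize by any method, but branchpoint and spacing defects can be shortlisted cheaply from position and sequence.

I would therefore annotate all the remaining variants, including those below 0.05, with a dedicated branchpoint predictor and a check of tract sequence and spacing. Give the first slots to convincing disruptions, favoring patients without a candidate in the top twelve, and fill whatever remains from the 0.05 to 0.2 group. Preserve the native intron length wherever spacing is the suspected defect. I cannot promise a higher yield, but if the annotation finds nothing persuasive, it will have cost you no assays.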